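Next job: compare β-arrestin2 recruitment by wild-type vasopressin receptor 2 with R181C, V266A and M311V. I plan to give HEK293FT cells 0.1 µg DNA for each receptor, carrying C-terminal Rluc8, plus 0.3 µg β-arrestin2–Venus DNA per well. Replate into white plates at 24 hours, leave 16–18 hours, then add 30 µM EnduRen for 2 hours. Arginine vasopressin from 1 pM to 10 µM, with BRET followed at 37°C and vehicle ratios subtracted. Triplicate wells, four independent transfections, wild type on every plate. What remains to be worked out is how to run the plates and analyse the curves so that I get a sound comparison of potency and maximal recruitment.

Run a full concentration series for each mutant beside wild type, fit one curve per receptor per transfection, and compare pEC50 and maximal response with n = 4.

Eight tenfold concentrations plus vehicle, in triplicate, take 27 wells per receptor, so use two 96-well plates per transfection, each with wild type. Vary positions between runs. Read a baseline at 37°C, add prewarmed vasopressin in reading order, and follow for about an hour.

Divide Venus emission by Rluc8 emission and subtract the same receptor's time-matched vehicle ratio. Average over one predefined window around the plateau, then average the triplicates and fit a logistic curve against log concentration. Calculate each mutant's pEC50 difference and log ratio of maxima against wild type on its own plate. Test these across the four transfections, correcting for three comparisons, and report fold shifts and percentages of wild type with confidence intervals. If a curve has not levelled off by 10 µM, report the response there and a lower bound on EC50. A flat curve gives no potency estimate.

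Transfections are the replicates because triplicate wells mainly capture pipetting and reading noise. Pairing within plates removes much of the variation between runs, and pEC50 is used because potency errors are roughly symmetrical on a log scale. This receptor holds arrestin stably and EnduRen gives sustained light, so averaging over a window is sound and less noisy than picking a peak.

The BRET ratio largely cancels cell number, while raw luminescence and directly excited Venus fluorescence will show whether expression is comparable. Receptors retained inside the cell still contribute donor light, so the maximum measures recruitment across the whole receptor pool. Attributing a lower maximum specifically to weaker coupling would take a surface expression measurement.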